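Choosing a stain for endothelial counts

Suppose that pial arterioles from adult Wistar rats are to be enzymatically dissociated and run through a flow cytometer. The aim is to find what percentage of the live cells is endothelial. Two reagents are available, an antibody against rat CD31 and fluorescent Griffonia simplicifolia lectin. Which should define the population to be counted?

The usual shortcut, borrowed from mouse brain, is to count lectin-positive cells, but here it can count the wrong type. In rat brain arterioles dissociated with Liberase TM and trypsin and stained in EDTA-containing buffer, the lectin marks smooth muscle while endothelium stays unstained. Laboratories differ in their results, so check by staining one aliquot with both reagents. Cells that bind lectin but lack CD31 and the microglial and macrophage marker CD11b are probably smooth muscle, pending actin staining specific for that cell type. Choose the CD31 antibody for the count.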